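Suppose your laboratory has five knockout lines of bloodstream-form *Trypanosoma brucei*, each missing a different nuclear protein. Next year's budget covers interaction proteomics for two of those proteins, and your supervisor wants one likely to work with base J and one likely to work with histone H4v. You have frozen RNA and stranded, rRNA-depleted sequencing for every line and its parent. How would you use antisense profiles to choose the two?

Most people would rank the lines by their antisense increase in the existing data and take the top two. That ranking favors H4v-like defects, and it could put your best J candidate last.

H4v loss raises antisense up to about twofold across whole transcription units in depleted libraries, while hardly affecting poly(A) libraries. J loss gives peaks near termination sites in poly(A) libraries, while hardly affecting depleted ones. Depletion recovers 10–100 times more antisense to begin with, which probably swamps those peaks. Your choice therefore depends above all on seeing both fractions.

First, take at least three RNA replicates per line, and make sure each supplies both a stranded oligo(dT) library and a stranded, random-primed, depleted library. If possible, include a J-null line to validate the former and an H4v knockout to validate the latter.

Second, count the strands separately along whole chromosomes in 5 kb windows, advancing by 1 kb and widening them if reads are scarce. Assign antisense from each unit's direction. Readthrough at head-to-tail junctions is sense, so it will escape this score.

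Third, express counts per million mapped reads and divide each knockout by the parent within the same preparation. Scaling to total antisense or unit interiors would erase the H4v-like pattern you want.

Fourth, plot the ratios against unit boundaries, and give each line separate scores for local peaks and broad elevation.

Fifth, verify that sense coverage holds steady, and compare parental antisense between preparations. The expected magnitudes rest on limited evidence, so measure your own background.

Finally, label every score with its fraction and choose. Poly(A) peaks nominate your J candidate, and broad elevation after depletion nominates your H4v candidate. Resemblance does not prove partnership, and only nascent RNA can separate readthrough from changes in processing or stability, but both kinds of candidate have now had a chance to appear.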